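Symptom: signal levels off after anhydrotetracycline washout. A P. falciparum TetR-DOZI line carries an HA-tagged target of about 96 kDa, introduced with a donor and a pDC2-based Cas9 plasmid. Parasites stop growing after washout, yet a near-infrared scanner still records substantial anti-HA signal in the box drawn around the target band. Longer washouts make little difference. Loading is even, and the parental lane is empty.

The telling detail is a 96 kDa HA target in parasites that received pDC2. Its Cas9 often carries 3xHA and can stay expressed, producing a 168 kDa band and a probable fragment around 95 kDa. Neither responds to washout or appears in the parent.

Check the map, then rerun on a longer gel beside stage-matched parasites containing that Cas9 as their sole HA protein, with the 168 kDa band visible. Redraw the box around the washout-sensitive band unique to your line. If it cannot be separated, measure with an antibody against the target itself.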